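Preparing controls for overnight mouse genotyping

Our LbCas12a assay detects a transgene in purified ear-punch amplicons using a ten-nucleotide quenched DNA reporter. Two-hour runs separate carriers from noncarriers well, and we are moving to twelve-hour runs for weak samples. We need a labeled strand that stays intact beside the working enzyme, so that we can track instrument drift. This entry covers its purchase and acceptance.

A quick correction based on a fully phosphorothioate or 2′-O-methyl strand would mistake cleavage for drift, because activated LbCas12a cuts both and their signals climb.

1. Specify locked nucleic acid at all ten positions. Partial substitution slows or directs cutting, but even good designs can fragment within hours.
2. Test it here before use, because the supporting evidence is narrow and other groups' findings are inconsistent.
3. Prepare 50 nM Cas12a, 50 nM guide and 20 nM target at 37 °C, since strong activation exposes slow leaks.
4. Monitor candidate and DNA reporters separately at 200 nM, with and without target, beyond twelve hours. The DNA must brighten strongly to prove the enzyme works.
5. Calculate (F − F0)/(Fmax − F0) to estimate the fraction cut. F and F0 are the candidate's readings with and without target, and Fmax comes from equimolar, completely digested DNA with the same labels. Require zero within noise.
6. Inspect a 500 nM time course on 20 percent polyacrylamide with 8 M urea, stopping aliquots at 65 °C for 10 minutes. Accept only a persistent full-length band, because shorter products reveal cutting.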